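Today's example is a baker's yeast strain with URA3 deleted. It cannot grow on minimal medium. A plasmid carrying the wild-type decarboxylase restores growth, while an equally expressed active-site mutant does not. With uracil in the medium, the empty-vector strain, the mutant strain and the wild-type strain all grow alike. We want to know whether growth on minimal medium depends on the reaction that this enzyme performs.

Most of you would compare the two plasmids and conclude that catalysis is required. Here you would be right.

When would that reasoning get you into trouble? Many enzymes also work by binding other proteins, and an active-site substitution can spoil that job while leaving the band on your blot unchanged. If the phenotype might depend on either job, a failed rescue cannot choose between them. You would then disable the enzyme by another route, perhaps by changing a single activator contact, and see whether rescue survives.

But look at the cultures given uracil. The empty-vector cells contain no Ura3 protein at all, and they grow normally. They salvage uracil to make UMP, the very product that Ura3 would have supplied. Uracil replaces the outcome of the reaction without replacing any protein contact, so a lost binding function does not explain this growth defect.

Go ahead with the ordinary analysis. Measure growth in independent transformants, show both media side by side, and conclude that growth without uracil requires the enzyme's activity. No further mutants are needed.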